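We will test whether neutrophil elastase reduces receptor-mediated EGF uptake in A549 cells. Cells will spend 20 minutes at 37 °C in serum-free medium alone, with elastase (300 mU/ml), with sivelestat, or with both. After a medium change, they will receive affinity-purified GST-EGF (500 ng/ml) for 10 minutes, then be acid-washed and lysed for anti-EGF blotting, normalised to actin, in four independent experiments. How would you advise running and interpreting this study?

Less acid-resistant GST-EGF after elastase, restored by sivelestat, would indicate that elastase's proteolytic activity reduces EGF uptake. That reading would weaken if GST itself engaged the receptor, but GST is not an EGF receptor ligand. Its dimerisation might alter avidity, yet all four arms receive the same protein, so the tag should not create an elastase effect that sivelestat reverses. Quantify the roughly 33 kDa fusion band within the linear range, confirm receptor dependence with excess free EGF, and check acid stripping on cells kept at 4 °C. Compare arms within each experiment. The design is sound, and a reversible fall can be read as reduced receptor-mediated uptake.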